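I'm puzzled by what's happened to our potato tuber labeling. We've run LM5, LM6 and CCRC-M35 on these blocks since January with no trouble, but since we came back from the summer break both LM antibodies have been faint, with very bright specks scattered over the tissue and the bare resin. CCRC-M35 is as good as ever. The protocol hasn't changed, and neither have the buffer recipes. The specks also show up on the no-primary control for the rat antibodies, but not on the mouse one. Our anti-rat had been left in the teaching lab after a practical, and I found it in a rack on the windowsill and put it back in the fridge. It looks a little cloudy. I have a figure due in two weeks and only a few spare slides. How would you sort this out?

The anti-rat secondary has almost certainly spoiled. Warmth and sunlight would explain the faint signal, and aggregates or microbial growth the cloudiness and specks. It is shared by both LM antibodies, and the specks appear without primary, while the healthy mouse labeling clears your blocks and common buffers.

1. Order a replacement today, and ask a neighbouring lab for a few microlitres meanwhile. It should recognise rat IgG and suit your filters. Don't spend slides trying to rescue the old tube, since spinning removes specks but won't restore activity.
2. Spin the new secondary at about 10,000 g for 5 minutes and dilute from the top into fresh blocking solution.
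3. Test LM5, LM6 and a no-primary control on one slide, ringing separate sections with a hydrophobic pen if you can. Use your usual conditions, so that good images can go straight into the figure.
4. If the specks vanish but labeling stays faint, the primaries may also have suffered over the summer. Try fresh or borrowed aliquots, or incubate at twice the concentration overnight at 4 °C.

Cut more sections while you wait, and don't reuse the speckled slides for the figure, as the aggregates are unlikely to wash off. Store the new antibody in the dark in small aliquots, with a separate one for teaching.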